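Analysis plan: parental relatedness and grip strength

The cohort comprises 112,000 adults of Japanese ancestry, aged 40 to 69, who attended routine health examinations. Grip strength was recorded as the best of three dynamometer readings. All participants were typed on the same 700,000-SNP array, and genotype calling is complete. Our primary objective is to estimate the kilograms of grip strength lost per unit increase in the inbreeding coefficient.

The exposure will be F_ROH, defined as autosomal length in runs of homozygosity exceeding 1.5 Mb, called from unpruned genotypes, divided by 3 Gb. Linear regression will adjust for age, sex and ten principal components.

F_UNI will be secondary. Because causal recessives are probably rare, its chance variation at common SNPs should attenuate the coefficient by a factor near var(F_ROH)/var(F_UNI), a serious loss in an outbred cohort. As published support is inconsistent, we will report that ratio and test whether F_ROH retains the association under mutual adjustment.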